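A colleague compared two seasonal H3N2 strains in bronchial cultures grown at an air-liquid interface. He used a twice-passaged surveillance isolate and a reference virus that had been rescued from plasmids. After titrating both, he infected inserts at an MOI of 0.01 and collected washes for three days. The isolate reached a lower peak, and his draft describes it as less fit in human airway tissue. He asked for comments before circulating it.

Two inocula with equal infectious titers can contain very different numbers of defective interfering particles. These escape titration, compete with complete virus and can induce interferon. An MOI of 0.01 does not reliably remove their effect, so a passaged isolate can fall behind there yet keep up at a tenfold lower dose. The draft's claim needs the following work.

1. Run both viruses at 0.001, 0.01 and 0.1 in one batch of cultures, with three or more inserts per condition. Record beforehand that 0.001 is the primary comparison. This step matters most, so if cultures are short, drop only the middle dose.

2. Count the cells and multiply by the MOI. For 400,000 cells, the inocula are 400, 4,000 and 40,000 infectious units.

3. Make sure the smallest inoculum establishes infection in every insert. Otherwise, increase it about threefold for both viruses.

4. Model log titers with a strain-by-dose interaction, treating washes from one insert as repeated measures. Plot each virus's doses together as well. Adding virus should make the peak earlier, and a peak that sinks is suspicious.

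5. Read the pattern. A disadvantage at all doses before the plateau supports his conclusion. One restricted to the upper doses, with flattened curves, is probably a stock artifact. One seen only at 0.001 may reflect a real difference in spread that larger inocula conceal.

6. If interference looks likely, compare genome copies per infectious unit or assay defective genomes. Then repeat the bottom and top doses with an independently prepared stock of the isolate. A deficit that vanishes probably belonged to the first preparation.

The evidence behind these doses is narrow, and the role of defective particles in it is inferred. The threshold will vary between stocks, so his own series must show whether 0.001 is low enough.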